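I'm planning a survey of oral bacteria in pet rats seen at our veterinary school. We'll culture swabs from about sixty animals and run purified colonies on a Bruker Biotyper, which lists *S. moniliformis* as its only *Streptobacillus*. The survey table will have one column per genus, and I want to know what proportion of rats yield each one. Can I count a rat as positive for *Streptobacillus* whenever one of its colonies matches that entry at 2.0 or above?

Yes, you can. The time to distrust that match is when you need a species name. With only *S. moniliformis* representing the genus, a sister species can reach 2.0 and even pass a supposedly specific PCR. Results differ between labs, so anyone reporting species should check their own system by sequencing several high scorers beside a confirmed control, and confirm names with 16S and a *groEL*, *recA* and *gyrB* tree.

Your table stops at the genus. A sister species belongs in the same column as *S. moniliformis*, so confusing the two would leave your proportion unchanged.

Calibrate as usual, spot fresh, pure growth, and count each rat once if any of its colonies reaches the threshold. Repeat likely colonies that score poorly, and list them as unidentified if they stay low, since a weak score doesn't exclude the genus. Then divide the number of positive rats by the number sampled. Enter every match of 2.0 or more under *Streptobacillus*, and run the survey without adding sequencing.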